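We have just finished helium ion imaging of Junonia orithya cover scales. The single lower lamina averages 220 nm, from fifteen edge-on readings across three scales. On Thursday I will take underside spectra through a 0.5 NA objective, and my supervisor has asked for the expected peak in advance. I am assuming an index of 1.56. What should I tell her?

Tell her roughly 485–525 nm. The ideal maximum is 2 × 1.56 × 220/1.5, or 458 nm, and your objective lowers it to about 446 nm. Then add 40–80 nm, because real laminae generally act 20–25 nm thicker than they look in section. Stage angle and metal coating cannot account for this, so a consistent shift is no reason to recut.

Not every lab finds the same displacement. On Thursday, include sectioned samples of several thicknesses, fit your instrument's offset, and see whether it predicts samples you excluded.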